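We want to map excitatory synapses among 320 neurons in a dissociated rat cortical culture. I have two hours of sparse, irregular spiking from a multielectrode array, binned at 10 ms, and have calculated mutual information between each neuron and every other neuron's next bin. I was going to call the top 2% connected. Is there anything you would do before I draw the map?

That map could show many synapses where none exist. Mutual information is also high when a spike predicts silence, and even excitatory populations can fill the tail with anticorrelated, mostly unconnected pairs.

Settle the lag first. If your timing is precise and delays vary, scan with bins near 1 ms and work at each pair's cross-correlation peak, or you may discard real synapses as negative.

Next, tabulate source state against lagged target state, writing 1 for a spike. Give each score the sign of n11·n00 − n10·n01, where n counts each combination. Plot the original scores against correlation, note how much of the tail is negative, and retain only positive pairs. When negatives are plentiful, expect this to provide your largest gain, potentially several times as many connections at equal precision. Background correction can follow, but usually adds less.

Finally, replace the 2% rule with a threshold giving 80% precision in simulations resembling your culture. Check the lag scan there too, since its combination with signed scores is untested. Label the mapped edges as candidates.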